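A hasty reader, seeing fluorescence fall in tissue matrix treated with peroxidase and peroxide, would conclude that no fluorescent crosslinks had formed. Yet the matrix has a glow of its own, which the reagents diminish, possibly by oxidising it. The loss can outweigh the gain, and matrix-only wells given both reagents are needed to follow it.

In general, the material housing a target may contribute to its signal, and that contribution need not survive treatment unchanged.

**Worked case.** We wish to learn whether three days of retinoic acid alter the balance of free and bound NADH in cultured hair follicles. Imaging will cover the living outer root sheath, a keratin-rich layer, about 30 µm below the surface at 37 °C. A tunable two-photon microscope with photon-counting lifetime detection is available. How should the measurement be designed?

Once more the treatment acts on both the target and its surroundings, and light from the two will be pooled. Keratin takes the place of the matrix, and retinoic acid that of the reagents, although here the concern is altered protein expression. In keratinocyte monolayers, keratin shares NADH's emission band, and its 1.5 ns lifetime is absorbed into the "bound" term of a well-fitting biexponential. Follicles probably behave likewise, in which case losing keratin would resemble releasing bound NADH.

No keratin-only follicle exists to serve as a blank, so the design relies on a particular property of keratin: its interference rises sharply from about 780 nm. Measure NADH, keratin and their mixture from 725 to 810 nm, collecting at 450–470 nm, and repeat with follicles and fibroblasts. Lifetimes approaching 1.5 ns in the sheath but not the fibroblasts would support the suspicion. Select one wavelength below that rise, normally 720–750 nm. Immunoblot treated and untreated sheaths for keratin, and report the amplitude ratio only as an apparent free-to-bound ratio.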